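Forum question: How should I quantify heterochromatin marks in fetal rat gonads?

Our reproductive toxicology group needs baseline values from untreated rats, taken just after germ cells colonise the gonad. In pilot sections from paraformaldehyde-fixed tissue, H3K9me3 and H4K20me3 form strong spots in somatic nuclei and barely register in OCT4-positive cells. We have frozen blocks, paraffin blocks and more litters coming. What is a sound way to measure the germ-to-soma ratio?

Best answer: Test whether the ratio depends on fixation. In E11.5 mouse gonads, routine preparation can make these marks seem absent from germ cells while somatic cells stain well, so bright neighbours prove little. More fixation preserves the signal, whereas citrate retrieval alone does not prevent false H4K20me3 loss in paraffin. The mouse section evidence is limited and qualitative, so compare preparations in rat before choosing one.

1. Fix tissue in ice-cold 4% paraformaldehyde, starting from the three hours used for mouse. Cut cryosections, since H3K9me3 is unreliable in paraffin.
2. Thaw the slides and wash off the embedding medium with PBS.
3. **Post-fix for 30 minutes at 37 °C**, which is the decisive step. Using 4% paraformaldehyde is reasonable. Give an adjacent section only ten minutes at room temperature to expose any fixation dependence.
4. Rinse in PBS, omit heat retrieval, and block in 2% BSA and 5% donkey serum in PBS for 30 minutes at room temperature.
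5. Incubate overnight at 4 °C with antibodies against the mark and OCT4, then wash and apply fluorescent secondaries and DAPI.
6. Make nuclear spreads from your next litter. Dissociate fresh, pooled gonads in a trypsin-like enzyme for six minutes at 37 °C and wash in PBS with 5% serum. Dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, then stain.
7. With identical imaging settings, divide mean germ cell intensity by mean somatic intensity, both for whole nuclei and for above-background regions coinciding with dense DAPI. Faint DAPI foci alone may only reflect looser clustering.

Record a mark as lost only if post-fixed sections and spreads agree. If you later add HP1 or ATRX, trust those values less, because spreading can extract loosely bound proteins and post-fixation only partly rescues HP1α.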